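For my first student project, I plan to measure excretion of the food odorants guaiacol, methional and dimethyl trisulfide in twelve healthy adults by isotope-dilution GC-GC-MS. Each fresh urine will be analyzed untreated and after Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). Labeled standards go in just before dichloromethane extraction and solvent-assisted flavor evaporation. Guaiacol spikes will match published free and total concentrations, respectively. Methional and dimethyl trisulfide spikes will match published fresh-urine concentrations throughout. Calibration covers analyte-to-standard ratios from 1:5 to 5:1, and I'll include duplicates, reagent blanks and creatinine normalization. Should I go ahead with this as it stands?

Let's start with the untreated urine. We add the standards to a fresh sample and extract straight away, so once they have mixed, losses in dichloromethane extraction, distillation and concentration affect analyte and label alike. Two-dimensional separation limits coelution, reagent blanks reveal contamination, and creatinine reasonably corrects for dilution. That arm looks sound.

Our other aliquot spends 15 hours at 37 °C before it meets any standard. Guaiacol is released from its conjugates, which we have anticipated with a spike matched to the total concentration. But anything that evaporates, adsorbs or reacts overnight goes uncorrected, and dimethyl trisulfide is volatile and reacts with thiols, while methional is a reactive aldehyde.

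We can also gain both compounds. Urine contains methionine and other sulfur precursors, and Helix pomatia preparations are crude mixtures with side activities. Methionine can degrade to methional, which can release methanethiol, a precursor of dimethyl trisulfide. With methionine at micromolar levels and the odorants at trace levels, even slight conversion could swamp the original amounts. Our reagent blanks lack urinary precursors and would miss this, while duplicates would just agree with each other.

Now we reach the calibration. Both sulfur spikes are matched to fresh urine, so a net change beyond fivefold takes even a typical sample out of range, and differences between people narrow that margin. We cannot predict the size of the change, but even an increase within range could be mistaken for conjugate release.

As it stands, we run a real risk of reporting incubation chemistry as excretion, so we should revise the hydrolysis arm before running twelve volunteers. We add the labeled standards before incubation, in sealed vials, to correct for losses. Since that cannot correct for formation, we also pilot a few urines fresh, incubated without enzyme and incubated with enzyme, and set the spikes from those results. If either sulfur compound rises on incubation, we report only its fresh-urine value as excretion.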